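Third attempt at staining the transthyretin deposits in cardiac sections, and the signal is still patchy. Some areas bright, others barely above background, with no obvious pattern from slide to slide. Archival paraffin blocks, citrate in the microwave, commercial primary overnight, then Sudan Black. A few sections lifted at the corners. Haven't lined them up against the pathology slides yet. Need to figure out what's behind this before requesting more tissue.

My best bet is uneven or insufficient retrieval, since microwaves heat unevenly and the lifting suggests boiling. But the deposits themselves are patchy, so I should check the pathology slides first. If bright areas match the Congo red and dim areas lack amyloid, the stain is working.

If Congo red positive areas are dim, I'll compare adjacent sections from one good block: citrate in a 95°C water bath for 20 to 30 minutes, Tris-EDTA pH 9 likewise, and 80 to 90% formic acid for about five minutes, which often unmasks amyloid epitopes. A no-primary control will show any autofluorescence. Charged slides baked for an hour at 60°C should reduce lifting.

Next likeliest is incomplete dewaxing or drying overnight, especially if patches ignore anatomy and move between adjacent sections. Fresh xylene, generous antibody volume and a sealed humid chamber cover both. Sudan Black can also dim signal unevenly, so I'll image before and after applying it, freshly filtered at 0.1% in 70% ethanol.

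Weakness confined to particular blocks would point to fixation history. If confirmed deposits stay dim throughout, I'll try an antibody validated on paraffin ATTR tissue, or ask pathology to run their DAB stain. The tissue request can wait until then.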